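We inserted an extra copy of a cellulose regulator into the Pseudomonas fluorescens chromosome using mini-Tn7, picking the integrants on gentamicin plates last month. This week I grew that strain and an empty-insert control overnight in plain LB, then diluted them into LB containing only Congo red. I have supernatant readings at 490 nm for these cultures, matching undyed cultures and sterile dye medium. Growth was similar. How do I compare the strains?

You can use the standard calculation on the readings you have. Genticamin can precipitate Congo red and imitate binding when the two share a liquid medium, as happens when plasmid selection continues through the assay. Yours was used only on last month's plates, so it never met the dye.

For each replicate, subtract the undyed culture's absorbance from the sample's, divide by the sterile dye medium's absorbance, subtract that fraction from one, and multiply by 100. This gives percent bound. Since growth was similar, compare those percentages directly between the strains.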